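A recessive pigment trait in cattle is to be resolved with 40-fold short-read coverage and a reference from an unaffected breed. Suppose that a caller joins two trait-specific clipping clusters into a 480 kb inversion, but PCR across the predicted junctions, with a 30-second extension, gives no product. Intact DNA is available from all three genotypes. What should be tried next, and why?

Sampling noise from thin coverage is the usual worry, but it is an unlikely source of recurring clusters at 40-fold depth.

More telling is that the primers test a structure inferred by fitting small pieces to a different animal's genome. Pieces with no true home in a template may be assigned to a similar stretch elsewhere, creating an apparent connection between places that were never joined.

Here, affected cattle may have additional sequence at one site, whose reads partly match a repeat at the other. The inversion would then be fictitious, and redesigning its junction primers would achieve nothing. Abandoning the locus would also be a mistake, since a real, smaller variant would be lost. Failed PCR alone cannot establish this explanation.

The next experiment must allow that a sharp, trait-specific cluster need not be a breakpoint. List every cluster in the associated interval and treat each separately. Place primers in the cleanly aligned sequence on either side, and use long-range PCR with enough extension for products many kilobases longer than predicted. Compare homozygotes, because a heterozygote's shorter allele can outcompete the longer one. Sequence the products with long reads, correct the new allele's consensus with short reads, and insert it where its flanks indicate. Finally, remap the cohort. If that allele is the whole explanation, carrier reads should cross its junctions unclipped and both original clusters should disappear.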